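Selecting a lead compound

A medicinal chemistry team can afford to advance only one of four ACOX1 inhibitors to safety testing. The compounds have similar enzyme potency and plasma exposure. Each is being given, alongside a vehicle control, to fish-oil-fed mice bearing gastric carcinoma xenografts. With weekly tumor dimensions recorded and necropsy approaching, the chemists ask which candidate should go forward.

Rank candidates by the living cancer they leave, treating size and weight as secondary. Under fish oil feeding, an effective ACOX1 inhibitor may leave dimensions unchanged, apparently because fluid, necrosis and possibly stroma replace lost cells.

On blinded whole-section scans, measure the area of pan-keratin-positive cells with intact nuclei outside necrotic regions. Divide by total tissue area, including necrosis and stroma, and multiply by the tumor's drained weight. Favor the compound that lowers this burden most against vehicle. Because supporting evidence is limited, confirm that tissue composition explains any departure from the size ranking.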